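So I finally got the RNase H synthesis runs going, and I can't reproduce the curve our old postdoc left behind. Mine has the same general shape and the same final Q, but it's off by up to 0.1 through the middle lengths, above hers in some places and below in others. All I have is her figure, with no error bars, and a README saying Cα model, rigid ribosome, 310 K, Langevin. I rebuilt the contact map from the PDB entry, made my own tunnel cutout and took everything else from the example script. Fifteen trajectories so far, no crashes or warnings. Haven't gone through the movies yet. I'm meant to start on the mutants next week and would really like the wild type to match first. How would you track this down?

You may already match. With 15 trajectories, the standard error in Q midway through folding can reach 0.05 to 0.1, and her curve is noisy too. Deviations in both directions with the same endpoint fit that.

- Bootstrap whole trajectories for a 95% band. If her sample was similar, the uncertainty on the difference is about 1.4 times yours.
- Run up to about 50 trajectories this week, and skim the movies for chains leaking through your cutout.
- If a consistent shift emerges, check dwell time per residue first, then the contact map and Q definition, then the cutout. Too short a dwell can lower Q because folding lags, or raise it, probably by crowding the tunnel, so compare with one ten times longer.

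Otherwise, start the mutants on schedule. Your own wild type, run with identical settings, is the control they need.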